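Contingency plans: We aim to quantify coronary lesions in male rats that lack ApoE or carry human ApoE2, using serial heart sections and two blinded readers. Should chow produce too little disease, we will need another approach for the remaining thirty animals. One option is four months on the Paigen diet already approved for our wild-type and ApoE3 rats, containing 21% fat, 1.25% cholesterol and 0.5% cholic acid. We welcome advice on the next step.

Reviewer's response: This option extends an approval between groups that differ precisely in their capacity to deal with the treatment. A tolerable dose depends on how fast the recipient gets rid of it, so healthy comparison animals cannot vouch for slower ones. Both ApoE loss and ApoE2 impair lipoprotein clearance. The fallback could thus consume your remaining animals without yielding a coronary measurement.

Please remove it. Although the approved genotypes tolerate this formula for months, it can be fatal to every knockout within two weeks, suddenly and apparently through pulmonary edema. ApoE2 rats can succumb on a similar timescale with fat emboli. Both outcomes probably reflect acute lipid overload. The picture across laboratories is mixed, and no safe fat level is known, so tolerance has to be established in your lines.

A 15% fat Paigen diet can produce coronary disease in knockouts and is a better candidate. Write in a pilot of at least four weeks using a few rats of each genotype, with the others kept on chow. Specify twice-daily observation, lipids at baseline, around day five and weekly, withdrawal for a sustained steep rise, and euthanasia for labored breathing. Edema or emboli at necropsy should rule the diet out.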